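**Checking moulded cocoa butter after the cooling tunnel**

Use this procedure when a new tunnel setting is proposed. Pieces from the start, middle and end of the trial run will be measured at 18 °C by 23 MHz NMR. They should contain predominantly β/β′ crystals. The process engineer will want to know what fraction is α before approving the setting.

The α and β/β′ signals decay together within tens of microseconds and must be separated by shape. In β/β′-rich butter, the three-term fit with one fixed sinc wrongly reports about a fifth of the signal as α. The following procedure removes most of that error.

1. Acquire about 100 µs of free induction decay, then CPMG echoes to capture the liquid decay.
2. Assign α 20 Gaussians, exp[−½(t/T)²], spaced linearly over T = 11–13 µs.
3. Assign β/β′ 40 functions exp[−½(Bt)²]·sin(At)/(At), spaced linearly over A = 0.145–0.190 µs⁻¹. Optimise B from 0.06 µs⁻¹, then fix it so runs are comparable.
4. Cover the remaining signal with 100 log-spaced exponentials each for 17–45 µs (β/β′), 50 µs–2 ms (semisolid) and 2 ms–1.2 s (liquid).
5. Fit only amplitudes, keeping them non-negative because they represent amounts. Divide class sums by the total, pooling both β/β′ sets.
6. Mark results semi-quantitative. Support comes from only one butter and instrument, so confirm by diffraction before rejecting a setting.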